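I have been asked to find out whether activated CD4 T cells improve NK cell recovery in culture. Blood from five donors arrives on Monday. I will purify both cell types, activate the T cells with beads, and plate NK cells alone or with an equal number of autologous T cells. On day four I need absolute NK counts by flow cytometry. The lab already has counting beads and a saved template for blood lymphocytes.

That template defines NK cells as CD3-negative, which will shortchange my mixed wells. During contact, a sizeable minority of NK cells can acquire T cell CD3, and dim CD4 can appear too. I could lose the very cells that were helped and mistake that for poor recovery. So I will stain all NK cells with CellTrace Violet before plating. At harvest I will disperse conjugates with EDTA and count live, labelled singlets bearing NK markers, allowing for dye dilution. Dim CD3 and CD4 events stay in, and those as bright as neighbouring T cells go.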